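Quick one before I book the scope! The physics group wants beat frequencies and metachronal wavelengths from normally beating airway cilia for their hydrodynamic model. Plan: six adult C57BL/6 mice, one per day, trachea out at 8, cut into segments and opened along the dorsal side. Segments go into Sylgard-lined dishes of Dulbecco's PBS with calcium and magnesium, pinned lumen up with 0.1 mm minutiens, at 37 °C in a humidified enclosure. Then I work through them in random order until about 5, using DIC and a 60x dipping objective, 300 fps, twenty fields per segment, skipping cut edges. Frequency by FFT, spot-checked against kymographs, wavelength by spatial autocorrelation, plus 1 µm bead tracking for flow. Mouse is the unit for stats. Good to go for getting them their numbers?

The physicists need absolute values from healthy cilia, so anything that shifts every recording matters. Sampling is unlikely to do so. At 300 frames per second, a beat of roughly 10 to 25 Hz is well resolved, and kymographs should catch an FFT harmonic. Avoiding cut edges limits injury artefacts. A dipping objective can cool the tissue, but that is unlikely once it has equilibrated inside the heated enclosure, and humidification limits evaporation.

The bath is more troubling. Segments will spend up to nine hours at 37 °C in Dulbecco's PBS, which as described supplies salts but no glucose, other fuel or bicarbonate. Ciliary beating consumes ATP continuously, and warm epithelium must also maintain its ion gradients. Reserves may support it initially, but slowing and loss of coordination become plausible as the day passes. Calcium and magnesium preserve junctions without solving this. The FFT and kymographs would agree on the reduced frequency, bead flow would fall with it, and all six mice could give consistent results because each follows the same schedule. Random order spreads the deterioration among segments but leaves the average biased. Wavelength could also change as weakening cells lose coordination.

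Immersion dilutes the mucus and alters the load on the cilia, while the patchy ciliation of mouse trachea limits the distance over which waves can be measured. These features define what the preparation represents, namely local coordination in an aqueous bath, and a hydrodynamic model can accommodate them.

I would book the microscope with two changes. Replace PBS, for both holding and imaging, with a glucose-containing medium buffered for room air, such as HEPES-buffered DMEM/F-12 at pH 7.4, refreshed periodically. Then revisit a few reference fields from the first recording onwards, keeping only the period in which frequency and wavelength remain stable. I am fairly confident that nine hours in PBS risks underestimating normal beating, although the size of the decline is uncertain.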